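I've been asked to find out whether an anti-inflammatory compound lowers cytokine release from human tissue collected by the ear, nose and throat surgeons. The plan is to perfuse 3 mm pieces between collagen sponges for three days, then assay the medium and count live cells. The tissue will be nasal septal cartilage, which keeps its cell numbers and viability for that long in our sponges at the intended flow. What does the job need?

Surgical tissue from that department, sponges and three days of flow make me think about the mount first. Tonsil and adenoid pieces shed immune cells and lose viability under those conditions. If either were coming, I would embed it in 0.5% agarose, which improves both problems.

But I am getting cartilage. It is cohesive, its cells sit inside a dense matrix, and it already holds up in these sponges for this duration at this flow. That last fact decides it. There is little loss for a gel to prevent, and I have no reason to spend donor material comparing mounts.

First, I'll trim each specimen and cut equal 3 mm pieces, keeping them wet. I'll weigh them so that I can express secretion per unit of tissue, and put a few aside for the usual fresh count.

Next, I'll divide each donor's pieces between compound and vehicle chambers. Donors will differ in baseline secretion, so every donor needs to appear in both arms.

Then I'll mount the pieces between wetted collagen sponges and start our normal pump program. Medium volume, flow and solvent concentration will be identical across arms, leaving the compound as the only planned difference.

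I'll sample the medium at the same time each day, recording the volume removed, and freeze the samples so that each donor's set can be assayed on one plate.

On day three, I'll digest the pieces and count live cells in each. I need that number because a compound that kills chondrocytes could lower cytokine release and pass for an anti-inflammatory.

Finally, I'll compare compound with vehicle within each donor and report secretion alongside the live counts. The plan can stand as written, so I'll book the pump and prepare the sponges.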